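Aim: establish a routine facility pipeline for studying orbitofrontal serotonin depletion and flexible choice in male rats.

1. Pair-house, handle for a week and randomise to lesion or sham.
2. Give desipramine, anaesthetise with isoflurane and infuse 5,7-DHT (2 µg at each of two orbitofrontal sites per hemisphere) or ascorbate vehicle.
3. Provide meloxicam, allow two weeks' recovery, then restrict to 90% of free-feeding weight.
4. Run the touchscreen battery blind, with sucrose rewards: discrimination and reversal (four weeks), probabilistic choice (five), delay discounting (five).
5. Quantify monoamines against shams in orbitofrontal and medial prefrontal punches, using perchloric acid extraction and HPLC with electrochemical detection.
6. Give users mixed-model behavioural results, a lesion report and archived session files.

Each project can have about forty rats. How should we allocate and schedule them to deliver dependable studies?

Your schedule puts at least sixteen weeks between making the lesion and measuring it, so allocation depends on what happens to orbitofrontal serotonin in between. Uptake of toxin into noradrenergic terminals is a concern, but desipramine limits it. Spread into medial prefrontal cortex is addressed by the second punch, and ascorbate protects the toxin from oxidation. Cold perchloric acid extraction with electrochemical detection is appropriate for the tissue. None of these steps needs changing.

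The harder problem is that a local infusion destroys terminals while largely sparing their cell bodies in the raphe. Serotonergic axons can sprout and regrow over weeks to months. Reversal occupies roughly weeks two to six, probabilistic choice weeks six to eleven, and discounting weeks eleven to sixteen, so each task may meet a different degree of depletion. Normal discounting could then reflect reinnervation, yet be read as evidence that serotonin matters only for reversal.

Terminal HPLC cannot resolve this, because modest depletion at week sixteen could mean either a poor lesion or a good one that recovered. Excluding rats on that value could discard animals that were well depleted during reversal. Counterbalancing task order would spread the problem across tasks without removing it, and putting all forty rats through the battery would leave it equally hidden.

I am fairly confident that recovery is a material risk, though unsure of its speed at this dose, so I would make two changes. First, give each project one task, finishing about six to seven weeks after surgery with immediate tissue collection. Second, reserve animals to measure depletion when testing begins. As a rough allocation, use fourteen lesioned and fourteen sham rats for behaviour, with six of each sampled at two weeks. Those numbers suit fairly large behavioural effects, and the lesion report would then bracket the period in which the choices were made. The other tasks would run as separate projects on the same schedule.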